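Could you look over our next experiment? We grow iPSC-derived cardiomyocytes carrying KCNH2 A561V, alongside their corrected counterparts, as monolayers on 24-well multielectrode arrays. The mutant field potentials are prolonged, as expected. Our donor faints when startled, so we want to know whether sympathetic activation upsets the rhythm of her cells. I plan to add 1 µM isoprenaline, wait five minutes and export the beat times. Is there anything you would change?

I would add her neurons. KCNH2 variants can make sympathetic neurons hyperactive, and isoprenaline bypasses them. It may steady a culture in which nerve activation would provoke irregularity, even under propranolol.

Fuse genotype-matched sympathetic organoids to your monolayers and allow about six weeks. Record baseline, block cholinergic effects with 100 nM atropine, then add 30 µM nicotine while recording. Compare interbeat-interval standard deviations over the first 30 seconds, since waiting could lose the response. This approach comes from muscle rings, so confirm coupling on your arrays by checking that corrected cocultures accelerate.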